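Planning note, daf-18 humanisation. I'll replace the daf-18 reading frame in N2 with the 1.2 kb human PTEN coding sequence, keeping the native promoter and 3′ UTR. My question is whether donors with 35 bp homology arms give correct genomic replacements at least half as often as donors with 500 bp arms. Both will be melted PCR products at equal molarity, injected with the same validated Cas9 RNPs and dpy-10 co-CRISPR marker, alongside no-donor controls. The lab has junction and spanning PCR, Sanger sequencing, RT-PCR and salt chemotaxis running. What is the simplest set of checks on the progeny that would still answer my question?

My endpoint is a DNA structure, so I need to ask what each assay says about that. RT-PCR and salt chemotaxis report whether human PTEN is expressed and works. A perfect replacement could rescue poorly, and an imperfect one could rescue well. Correct alleles from the two donors will be identical, so neither assay helps to compare them.

Junction PCR on F1s looks like the cheapest answer, but it may treat the donors unequally. Injected DNA can persist in arrays, and incomplete strands copied from a donor with 500 bp arms can anneal to products from the native locus, creating a convincing junction without integration. That is less likely with 35 bp arms. Meanwhile, short arms may give more insertions with one precise end and one faulty end. Either effect could distort a twofold comparison, so a junction band cannot be my score.

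Spanning PCR with the same primers for both groups, placed outside the long arms, is fairer. The replacement is much shorter than the native gene and should amplify well in heterozygotes. In homozygous descendants, the expected product with no native band shows inheritance at the locus. Size will not reveal small indels or PCR errors, so I still need sequence across the whole insert and both arms.

Equal molarity also means about 1.7 times more DNA by mass for the long donor, which might reduce broods. That is part of using that donor, and scoring per marked F1 largely absorbs it. Because dpy-10 is on another chromosome, it will not hinder recovery of homozygotes.

I will single marked F1s, screen them by spanning PCR after laying, and Sanger sequence that product from homozygous F2s of every candidate, counting each F1 once. I will record the injected mother, since one jackpot brood could skew the ratio. Junction PCR, RT-PCR and chemotaxis can go. I am confident this identifies correct replacements fairly, although a ratio near one half will remain hard to call.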